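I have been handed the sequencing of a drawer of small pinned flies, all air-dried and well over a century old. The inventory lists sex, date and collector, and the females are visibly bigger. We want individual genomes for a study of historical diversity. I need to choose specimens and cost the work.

My instinct is to take the biggest, but what counts is the DNA that survived. A bigger body may have stayed moist and decayed longer, and decades in the same drawer would not repair that. So I should expect weak libraries mainly from females. Smallness itself need not worry me, since a milligram of fly can supply a good genome.

I will request males wherever either sex will do, accepting a single X at half depth. With F females and M males, I will budget for between F/3 + M/10 and F/2 + M/10 weak libraries.

Those fractions are loose, and other labs have had mixed results, so I need my own check. I will run everything shallowly and compare the sexes within each collection on insert length, mapped fraction and duplication before committing the reserve.

After the full run, I will flag anything under 10× depth or 80% breadth and top it up if unique molecules remain. For genomes that stay weak, I will keep the most frequent base per site and count one allele.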